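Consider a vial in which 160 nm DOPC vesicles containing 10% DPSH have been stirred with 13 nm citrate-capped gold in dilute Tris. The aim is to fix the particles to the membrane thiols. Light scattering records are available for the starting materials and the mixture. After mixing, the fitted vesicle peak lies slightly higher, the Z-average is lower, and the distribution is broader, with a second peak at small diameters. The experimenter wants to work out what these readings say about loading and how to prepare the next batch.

The usual approach trusts thiols to capture gold and takes the shifted peak as proof, but it assumes that the surfaces touch.

Start from their charges. Citrate makes gold negative, and DPSH's phosphate makes the membrane negative. Their repulsion extends over the Debye length, approximately 0.3/√I nm for molar ionic strength I, or 3 nm at 0.01 M. That far exceeds a bond length, so the gold stays free.

Two populations therefore scatter light. The small one lowers the Z-average and raises polydispersity, while imperfect fitting can displace the vesicle peak. Attachment would instead give one population of diameter roughly D + 2d, for vesicle diameter D and gold diameter d, or about 185 nm here.

Screening with salt destabilizes the gold, so reverse the membrane's charge. Prepare DOPC:DOTAP:DPSH at 65:25:10 by mass and confirm a positive zeta potential. Stir 100 µL (3 mg/mL) into 220 µL of colloid (1 mM gold atoms) for two hours. A Z-average near that estimate, with one narrow peak, supports attachment, although it proves neither full coverage nor covalent bonding.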